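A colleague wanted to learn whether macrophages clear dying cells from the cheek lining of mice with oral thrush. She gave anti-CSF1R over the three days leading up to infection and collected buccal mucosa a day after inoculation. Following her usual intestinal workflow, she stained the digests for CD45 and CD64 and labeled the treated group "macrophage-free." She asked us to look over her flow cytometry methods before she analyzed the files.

Count each phagocyte subset in this tissue before using that label. Divide live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, separate Ly6C⁺CCR2⁺ monocytes, and compare bead-based counts with infected isotype controls.

Intestinal expectations can fail in the mouth. In acutely infected tongue, four days of blockade largely eliminates Langerin⁺ dendritic cells but leaves Langerin⁻ macrophage-like numbers roughly unchanged. Those dendritic cells are also CD64-high, so her panel could report their loss as macrophage depletion. The tongue evidence is limited, and cheek may differ again, so she needs a fresh measurement.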